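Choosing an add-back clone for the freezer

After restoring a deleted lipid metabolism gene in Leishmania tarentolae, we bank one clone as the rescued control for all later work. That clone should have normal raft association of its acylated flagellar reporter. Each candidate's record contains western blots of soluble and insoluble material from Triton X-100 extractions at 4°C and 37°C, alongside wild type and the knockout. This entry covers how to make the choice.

The customary approach accepts any clone matching wild type on those blots, but a poorly rescued clone can pass. Feeble association survives the cold, and even normal association fails at 37°C.

1. Extract wild type at several intermediate temperatures and adopt the one where release is just starting. This step matters most, because weak association gives way there. Try 20°C first, although support for that value is limited.
2. Extract all lines at 4°C, 37°C and the adopted temperature for 10 minutes in 1% Triton. Use equilibrated buffer and a controlled block, since drift can mimic a defect.
3. Collect pellets at 1,000 × g for 5 minutes, then clear supernatants at 17,000 × g for 10 minutes at the extraction temperature. Blot equal proportions so that the bands are comparable.
4. Process cytosolic GFP cells alongside, because GFP in pellets exposes incomplete lysis or carryover.
5. Compare intermediate-temperature pellet/soluble ratios across at least three biological replicates with Welch's t-test. Bank a clone clearly above the knockout and close to wild type, since a nonsignificant difference from wild type alone does not establish rescue.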